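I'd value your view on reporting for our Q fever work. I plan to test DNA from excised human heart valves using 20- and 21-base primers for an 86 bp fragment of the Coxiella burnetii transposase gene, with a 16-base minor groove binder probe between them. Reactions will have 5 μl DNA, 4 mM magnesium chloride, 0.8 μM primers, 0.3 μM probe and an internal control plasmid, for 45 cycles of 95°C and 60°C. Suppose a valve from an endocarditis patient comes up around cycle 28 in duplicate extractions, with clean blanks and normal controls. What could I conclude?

My first question is whether another microbe could produce this signal. It would need to match both primers closely, at the right spacing, and also match the probe between them. That covers 57 of the 86 bases, and a short minor groove binder probe tolerates mismatches poorly at 60°C. The 4 mM magnesium and 45 cycles might allow stray products, but these would not normally cleave the probe. Staphylococci, streptococci and other usual valve pathogens are therefore implausible sources. Some Coxiella-like tick symbionts do carry related IS1111 transposase sequences, which would concern me in a tick survey, but they are very unlikely to be abundant in a human heart valve.

Next I consider contamination, including signal from the control plasmid. Cycle 28 suggests roughly thousands of target copies, well above the occasional stray molecule that appears in the late thirties. Carryover would have to reach that level in both extractions while sparing the blanks, and plasmid cross-talk would show in the other reactions containing it. Neither fits.

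I would report C. burnetii DNA detected in the valve and, in a patient with endocarditis, regard it as strong evidence of Q fever endocarditis. I would tell the clinicians promptly, with phase I IgG serology and histology completing the assessment. I wouldn't infer viability, since DNA can persist after treatment, or give an exact bacterial count, since the transposase copy number varies between strains.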